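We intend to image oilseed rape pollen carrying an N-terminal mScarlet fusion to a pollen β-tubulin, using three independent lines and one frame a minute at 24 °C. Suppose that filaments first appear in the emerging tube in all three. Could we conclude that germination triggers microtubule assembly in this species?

You would be using a probe's success at one stage to vouch for its silence at another. When a cell changes state, existing structures can become newly labelled, which looks just like new assembly. Independent lines would share that weakness.

In Arabidopsis, certain tagged tubulins can mark tubes while missing arrays in grains, perhaps through poor incorporation. If yours does likewise, you'd place assembly too late and credit the wrong trigger. Labs' findings conflict, and rape may differ, so treat this as a suspicion to test.

Stain hydrated, ungerminated wild-type grains with anti-β-tubulin. Arrays there would overturn your interpretation. For live timing, try LAT52::mCherry-MBD, the MAP4 microtubule-binding domain, which can reveal filaments in Arabidopsis within about two minutes of hydration. Use a moderate expresser with normal germination, growth and fertility, and match both its grains and its tubes to the staining before assigning an onset.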